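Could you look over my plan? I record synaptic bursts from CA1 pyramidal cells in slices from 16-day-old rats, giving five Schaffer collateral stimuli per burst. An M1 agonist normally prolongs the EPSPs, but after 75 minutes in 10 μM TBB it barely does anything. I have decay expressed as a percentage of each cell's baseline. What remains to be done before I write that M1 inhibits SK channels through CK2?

Measure SK current itself first. TBB can slow decay even with SK blocked, leaving your agonist little room to act while it still inhibits the channels. Your percentages hide that shifted baseline.

In vehicle and TBB slices, record voltage-clamped tail currents at baseline, in agonist, then in 100 nM apamin. Calculate the remaining SK fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin). If CK2 is required, TBB should move F toward 1 relative to vehicle.

Findings differ between labs, so also wash TBB onto apamin-treated cells and see whether your EPSPs lengthen.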